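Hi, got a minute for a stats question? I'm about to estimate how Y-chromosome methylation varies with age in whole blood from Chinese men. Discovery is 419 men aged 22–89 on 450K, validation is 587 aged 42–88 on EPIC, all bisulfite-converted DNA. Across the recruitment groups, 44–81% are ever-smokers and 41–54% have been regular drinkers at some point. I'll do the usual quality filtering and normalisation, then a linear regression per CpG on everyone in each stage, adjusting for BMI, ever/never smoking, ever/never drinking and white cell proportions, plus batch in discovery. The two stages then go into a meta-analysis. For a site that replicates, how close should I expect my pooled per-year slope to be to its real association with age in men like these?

My first thought is whether tobacco or alcohol could be supplying part of the slope. You adjust for both, so what remains is variation in dose and time since quitting among the exposed. To distort a slope badly, that remainder would have to track age closely and strongly affect the same CpG. The large smoking effects are concentrated at a limited set of mostly autosomal sites, and alcohol effects are generally smaller. I'd expect little bias at a typical Y site, and restricting to abstainers would sacrifice much of your precision.

I also think about mosaic loss of Y, which rises with age and smoking. A cell without a Y contributes neither methylated nor unmethylated signal, so the beta value still describes the remaining chromosomes. Loss would have to be extensive enough for background to matter, which should affect only a minority of men, and low Y intensity would identify them.

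Then there is selection, since discovery hits tend to have overestimated slopes and pooling carries some of that forward. Your larger validation sample dilutes this, although its narrower age range may reduce its weight. The inflation should be negligible for strong sites and perhaps 10–20% for borderline ones, as a rough estimate.

For scale, if I assume an age SD of 11 years and a residual SD of three methylation percentage points, 1,006 men give a standard error of roughly 0.009 points per year. A slope of 0.10 would then have a 95% interval of about 0.08 to 0.12.

So I'd expect your pooled slope to be close to the real adjusted, cross-sectional association, usually within about two pooled standard errors, or roughly 15–30% for a clearly replicated site. Go ahead as planned, and show the validation-only slope alongside it, especially for sites that only just passed discovery.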